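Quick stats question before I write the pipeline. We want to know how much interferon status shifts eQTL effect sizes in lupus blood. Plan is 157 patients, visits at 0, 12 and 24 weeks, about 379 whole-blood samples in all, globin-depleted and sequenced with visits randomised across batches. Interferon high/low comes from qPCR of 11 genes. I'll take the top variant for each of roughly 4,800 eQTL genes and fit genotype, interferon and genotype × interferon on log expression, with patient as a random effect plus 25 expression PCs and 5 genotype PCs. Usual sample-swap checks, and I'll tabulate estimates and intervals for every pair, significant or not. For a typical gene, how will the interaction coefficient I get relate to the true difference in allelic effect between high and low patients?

With interferon coded 0/1, the interaction coefficient estimates the high-minus-low difference in per-allele effect on log expression, so the question is whether anything systematically distorts it.

The expression PCs will capture much of the interferon signature and could seem to remove the signal. However, they absorb variation shared across genes, whereas a cis interaction depends on genotype at one locus. Substantial shrinkage would require the PCs to track that particular genotype-by-interferon pattern, which is unlikely for a typical gene among thousands. They mainly complicate the interferon main effect.

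Choosing the top variant invites winner's curse, but selection acts on the average allelic effect, which is nearly independent of the between-group difference. Tabulating every pair also avoids selection on the interaction itself. An imperfect tag for the causal variant would dilute the effect somewhat, though the estimate remains valid for the variant tested.

For a typical gene, the coefficient should be approximately unbiased, centred on the true difference between the qPCR-defined groups. It will be noisy, with a standard error roughly twice that of the average allelic effect, and larger for rare alleles or unbalanced groups. The pipeline can proceed as planned, although the most extreme estimates will tend to overstate their true effects.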